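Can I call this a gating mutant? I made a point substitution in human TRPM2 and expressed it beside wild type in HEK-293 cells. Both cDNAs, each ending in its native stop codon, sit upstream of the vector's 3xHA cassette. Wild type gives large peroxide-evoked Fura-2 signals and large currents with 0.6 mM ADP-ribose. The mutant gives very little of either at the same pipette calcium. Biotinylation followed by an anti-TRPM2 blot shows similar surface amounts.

Yes, impaired gating is a reasonable working interpretation.

That vector causes trouble when translation runs from the channel into the HA cassette. Three C-terminal HA copies nearly eliminate the peroxide response of human TRPM2 and greatly weaken its ADP-ribose currents, although it still reaches the membrane. Such a fusion is largely rescued by stopping translation directly after the first copy. Your inserts keep their own stop codons, however, so the cassette is never translated. Both proteins are untagged, and there is nothing to reclone.

Go ahead with the ordinary comparison. Divide each cell's peak current by its capacitance, and compare mutant, wild-type and mock-transfected cells across independent transfections. Present those current densities beside the calcium responses and the quantified surface blots.

Much less current from a similar amount of surface protein means that the substitution impairs the channel's function. If the residue lies near the pore, use single-channel recordings to distinguish less frequent opening from reduced conductance before you settle on the word "gating".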